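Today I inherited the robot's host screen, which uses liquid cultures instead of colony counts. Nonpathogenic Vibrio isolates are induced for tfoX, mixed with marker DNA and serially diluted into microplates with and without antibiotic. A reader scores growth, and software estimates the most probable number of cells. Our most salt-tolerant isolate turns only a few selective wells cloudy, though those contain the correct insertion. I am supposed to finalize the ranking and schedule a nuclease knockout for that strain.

Counting wells leaves the biology unchanged. The screen supplies TfoX and trusts each isolate to make its own QstR, which uptake and integration also require. Quorum control of qstR differs between strains, so a usable host could score a hundred times too low. A knockout is laborious in a strain that barely transforms, while another plasmid costs me a few columns. I will postpone the knockout and work in this order.

1. I build a single inducible operon with tfoX followed by qstR. Both are needed, as QstR by itself yields very little.

2. I assign replicate columns to empty vector, tfoX and the pair for each isolate, plus a reliable transformer. Donor stays at 300 ng per reaction, with 3 kb of strain-matched homology on each side.

3. I divide the resistant estimate by the viable estimate and plot it logarithmically. When all selective wells stay clear, I report a value below one divided by the total viable cells placed under selection.

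4. I look for large increases among the barely positive strains, which would implicate QstR. High scorers have little to gain, and wholly negative strains may remain so.

5. For persistent low scorers, I read a LuxR-responsive fluorescent reporter at high density. Weak fluorescence suggests cells locked in their low-density state. Only then would I remove luxO, retesting growth and production afterward because its effects are broad.

6. For whatever still fails, I compare competence transcripts in induced and uninduced cultures. If most stay flat, I drop the host, however complete its genome looks. If they rise properly, I examine whether Dns destroys the donor.

7. I score an unselected second edit among transformants before recommending any host for multiplex work.

I cannot forecast the gain, because these fixes have little precedent and no direct comparison with dns deletion. The added columns will show whether co-expression helps our strain.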